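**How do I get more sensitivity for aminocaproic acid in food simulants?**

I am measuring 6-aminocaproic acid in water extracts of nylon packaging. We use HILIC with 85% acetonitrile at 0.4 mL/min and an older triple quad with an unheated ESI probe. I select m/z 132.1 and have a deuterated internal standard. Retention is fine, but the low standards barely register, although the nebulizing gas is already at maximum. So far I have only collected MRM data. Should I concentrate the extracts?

**Best answer**

Look at m/z 173.1 before you concentrate anything. That is where the acetonitrile adduct, [M+ACN+H]⁺, would be. With an unheated probe and so much acetonitrile, high nebulizing gas and fast LC flow can push nearly all of an amine's signal into that form. Turning up the gas may have given you more ions overall and fewer at 132.1, which your MRM would show only as poor sensitivity.

1. Inject a strong standard through the column in full scan, using your normal eluent and flow. Bypassing the column can make [M+H]⁺ look healthier than it is.
2. Try several nebulizer settings at 0.1, 0.2 and 0.4 mL/min. Write down the absolute intensities of both ions each time.
3. Raise the drying gas and desolvation line temperature within their limits. This may help without ever making 132.1 the main ion. Adding much more water would cost you retention.
4. If 173.1 still dominates, use it as your precursor. This is the change most likely to matter, and it can lower the quantification limit severalfold. If your procedure requires 132.1, turn down both the nebulizing gas and the pump.
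5. Take a product ion scan of the adduct and pick two fragments of the analyte's skeleton, one to quantify and one to confirm. Avoid 173.1 → 132.1, since background adducts can shed solvent too.
6. Move the internal standard's precursor up by 41 as well. Calibrate on area ratios to offset changes in adduct yield, and lock the source settings.
7. Compare slopes, matrix factors and real extract concentrations wherever both precursors respond. Calibrate down to your reporting limit, and require accuracy within ±20% and a CV no greater than 20% there.

The evidence for this behavior comes from a different amine on one instrument model, so let your scans decide. If 132.1 works better in real extracts, stay with it.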